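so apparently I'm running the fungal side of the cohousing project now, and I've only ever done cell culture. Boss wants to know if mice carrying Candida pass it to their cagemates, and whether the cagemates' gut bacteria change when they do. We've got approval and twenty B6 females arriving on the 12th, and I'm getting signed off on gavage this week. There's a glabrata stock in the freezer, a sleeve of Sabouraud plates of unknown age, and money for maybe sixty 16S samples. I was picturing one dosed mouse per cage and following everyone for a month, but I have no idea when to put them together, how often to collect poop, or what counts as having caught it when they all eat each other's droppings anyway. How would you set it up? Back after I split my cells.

I'd use five cages of four: three with one donor, two with one sham-dosed mouse. Cage is your replicate, so this is a pilot.

Acclimate for two weeks while you confirm the stock's identity and buy fresh Sabouraud chloramphenicol plates. Start without antibiotics, which would confound your 16S. Untreated mice may carry glabrata for three weeks or clear it within days, varying by lab, so check your donors first. Gavage about 10⁸ CFU and reunite in clean cages if shedding plateaus over days 7 to 10. If they clear it, protocol permitting, give only donors and shams ampicillin (1 mg/mL in water) and redose, accepting that both will share disturbed bacteria.

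Plate fresh individual pellets at baseline and cohousing days 1, 3, 7, 14, 21 and 28, freezing spares. Expect few colonies, so include undiluted homogenate and report the fraction positive and detection limit. Sequence the fifteen cagemates at baseline, 7, 14 and 28.

Call consecutive positives acquisition, but reserve "colonized" for mice still shedding after a week housed alone with frequent cage changes.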